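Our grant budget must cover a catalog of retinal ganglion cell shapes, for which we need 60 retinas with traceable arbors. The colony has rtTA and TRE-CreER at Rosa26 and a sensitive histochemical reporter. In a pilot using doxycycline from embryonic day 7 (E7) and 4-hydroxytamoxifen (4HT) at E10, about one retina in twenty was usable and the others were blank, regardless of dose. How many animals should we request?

Collecting M retinas with usable fraction p yields about M × p, so M must be at least 60/p. Your pilot implies 1,200 retinas, but first consider what sets p.

A cell is labeled only if its lineage remains inducible and then recombines. The expected count is therefore proportional to the inducible fraction multiplied by the recombination probability. Raising 4HT increases only the second term. The first can approach zero when doxycycline starts after about E5, probably because the unused Tet promoter becomes silenced. Your low p most likely reflects the E7 start.

Repeat the pilot with doxycycline from E3, dated by the plug, trying 1 mg/mL in water through E11. Titrate one 4HT injection at E10. Include doxycycline-only controls and positive controls given doxycycline from conception plus 4HT. Because the E2–E4 window is only roughly established, measure p afresh.

Expect about a third of retinas to stay blank, with some others too crowded. If p proves to be 0.5, request at least 120 retinas, or 60 correctly genotyped animals across several litters, plus breeders and controls.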